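Face-adjustment experiments are meant to find the body weight that looks most attractive. Women slim down men's faces in frontal photographs, and new raters do much the same. With 3D models seen from two angles, however, the slimming disappears. The reason isn't known, and recruiting more raters for the photographs would never uncover the difference.

My other reading concerned simulations that predict the shapes of peptide rings. Repeats can all settle into one incorrect shape because none gets hot enough to flip adjacent backbone angles together. The mechanisms needn't be related, but in each case I see agreement being credited with more than it has tested.

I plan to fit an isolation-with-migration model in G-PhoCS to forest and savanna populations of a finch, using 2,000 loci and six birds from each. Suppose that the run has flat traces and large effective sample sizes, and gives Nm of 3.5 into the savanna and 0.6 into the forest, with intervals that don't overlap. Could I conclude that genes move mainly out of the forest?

Every reassurance on that list comes from inside one chain. It is my single image format, and its favoured history may be one of several, like the shape in which the peptide lingers. The analogies can't tell me when to worry, but there is a particular fact about G-PhoCS that can. Above roughly one migrant per generation, reruns can alter the amount and reverse the direction, probably because nearly panmictic populations hold little evidence of either route. My forest source could be spurious, and the 0.6 is no safer than the 3.5.

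There is no correction factor to apply. I would run at least three seeds and display each result, then analyse matched simulations in replicate to see whether one-way flow is recovered and equal flow stays equal. Without support from both, my conclusion would be: "Gene flow was high (Nm > 1), but its precise magnitude and direction are unresolved."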